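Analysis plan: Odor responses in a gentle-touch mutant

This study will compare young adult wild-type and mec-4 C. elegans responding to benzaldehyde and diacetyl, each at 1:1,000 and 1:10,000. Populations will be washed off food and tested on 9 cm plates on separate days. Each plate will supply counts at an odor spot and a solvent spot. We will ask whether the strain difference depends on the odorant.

The mutants will arrive freshly washed, and washed mec-4 worms remain aggregated for approximately 15 minutes. Immediate odor presentation would give wild type earlier access to a decaying gradient, potentially masking a mutant advantage or exaggerating a deficit. Excluding animals at the origin would leave this inequality intact.

Plates will therefore qualify for analysis only if worms dispersed before odor was applied. Both strains will rest on untreated assay plates for 15 minutes before receiving 1 µL spots of odorant and solvent. Each spot will receive 1 µL of 1 M sodium azide 5 minutes later. Because the bias is inferred and the timings derive from one allele, a pilot will check dispersal, and any extension will apply to both strains.

Scoring requires more than 2 hours and will occur after 150 minutes at 20°C. Paralyzed worms within equal areas around the spots will give the index (odor − control)/(odor + control). We will compare strains for each odorant and dilution, report fractions trapped to flag unreliable indices, and confirm that solvent-only controls lie near zero.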